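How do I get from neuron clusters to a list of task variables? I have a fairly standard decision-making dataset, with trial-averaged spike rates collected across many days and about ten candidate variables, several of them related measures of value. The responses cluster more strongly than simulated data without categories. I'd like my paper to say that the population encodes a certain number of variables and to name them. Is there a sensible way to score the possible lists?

First, get the length of the list from something other than the cluster score. Use prior evidence, or regress responses on candidates and keep adding variables while each explains at least another 5% of responses.

Then score the lists. Within pools of sessions sharing trial types and similar preferences, centre and unit-scale everything, mirror responses if either sign is allowed, and run spherical k-means at various cluster counts (U). For each list, give every response its nearest signed variable by cosine similarity (V). Calculate adjusted mutual information as (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), using mutual information MI, its chance expectation E[MI] and entropy H. Average over pools by size, jackknife, and publish the winner at every length.

It is tempting to report only the top scorer, but related variables sit close together and day-to-day jitter widens their clusters. Once they merge, a real variable can cost you points. You could lose around half your variables, though evidence for that figure is thin. Check by running the pipeline on simulated populations resembling yours.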